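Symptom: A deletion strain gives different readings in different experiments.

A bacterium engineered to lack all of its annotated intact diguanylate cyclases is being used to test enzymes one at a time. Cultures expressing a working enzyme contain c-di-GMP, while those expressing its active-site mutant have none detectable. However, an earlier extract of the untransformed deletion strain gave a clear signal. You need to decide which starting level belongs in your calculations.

Both readings may be correct. A deletion strain can retain nearly wild-type c-di-GMP, and expressing a dead cyclase can push that pool below detection. The protein might interfere with remaining cyclases, which work as dimers, or stimulate degradation. Tight replicates, good expression and the lack of a phosphodiesterase domain rule out neither explanation. The essential fix is to measure an empty-vector control.

1. Grow wild type with empty vector alongside the deletion strain carrying empty vector, active enzyme or inactive enzyme. Keep inducer, antibiotics and growth phase the same.

2. Call the three deletion-strain readings E, A and I, respectively. Your baseline is E. The net effect of expression is A − E, and the dead protein's effect is I − E. A − I tests dependence on catalysis but can exaggerate the rise. Use these controls for phenotypes too, because dead proteins can reproduce an active enzyme's effects.

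3. Record nondetects as below the detection limit, L. If only I is undetectable, the reduction is at least E/L-fold, which may be modest. If E is also undetectable, report no detectable accumulation under those conditions and give L. Until E is measured, report that the enzyme produces c-di-GMP and the baseline is undetermined.

4. If a pool remains, search cyclase pseudogenes for complete catalytic domains beyond the stop or frameshift, and for nearby alternative start codons. Restart or readthrough may produce working enzyme.

5. Express each candidate through to its intact ortholog's stop codon, tagging both ends to reveal fragments. Compare c-di-GMP against empty vector and a version lacking the catalytic domain.

6. Delete positive candidates from the deletion background and compare with the immediate parent. Overexpression alone shows only capability.

7. Confirm with an independent assay, such as a riboswitch reporter, across times and conditions.

These effects have limited support and are not seen consistently across laboratories, so let your own controls decide whether they apply.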